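A parasitologist would naturally assume that a drug-treated well with no cleared patches of host cells after a week holds no survivors. Yet Toxoplasma with faulty mitochondrial DNA repair can survive atovaquone and need about twelve days to make those patches. Any test timed for healthy performers risks confusing "not yet" with "never".

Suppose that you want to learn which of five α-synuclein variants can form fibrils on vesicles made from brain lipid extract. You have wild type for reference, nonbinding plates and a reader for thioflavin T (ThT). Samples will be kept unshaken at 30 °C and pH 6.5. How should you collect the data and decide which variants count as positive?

| Parasite assay | Fibril assay |
|---|---|
| Untreated parasites set the pace | Wild type sets the pace |
| Empty well | Flat trace |
| Survivor scored as dead | Slow variant scored as incapable |

Stopping when wild type settles could thus lose true positives. On the pure lipid DMPS, for reasons unknown, slow variants can sit at baseline or on false plateaus for 200–300 h, then give 50 or more times its signal. Brain lipids may differ, so run a pilot.

Allow 600 h and record at least 400 h. Waiting alone is insufficient here, because detectors saturate and structure can change without ThT moving. Keep wild type's plateau under 1% of range, and examine spare wells by circular dichroism and electron microscopy every 200 h. Accept rises backed by β-sheet and visible fibrils, label flat wells "not detected by 600 h", and time future runs by the slowest variant's last transition.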